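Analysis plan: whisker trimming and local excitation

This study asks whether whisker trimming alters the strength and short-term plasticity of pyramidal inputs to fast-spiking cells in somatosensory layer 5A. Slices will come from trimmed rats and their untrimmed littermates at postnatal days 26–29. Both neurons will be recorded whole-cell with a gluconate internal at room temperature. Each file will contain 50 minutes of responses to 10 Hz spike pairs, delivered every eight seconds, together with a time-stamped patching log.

Compare the groups at matched times from pyramidal break-in, keeping early and plateau values separate. Presynaptic dialysis appears to increase release at this connection even without chelator, nearly doubling EPSPs within half an hour. Whole-recording averages could therefore conceal facilitation or turn unequal search times into a trimming effect.

1. Exclude recordings with access resistance changes above 15%.
2. Locate each group's plateau using five-sweep bins normalised to the last ten minutes.
3. Calculate amplitude, failure fraction and paired-pulse ratio (mean EPSP2/mean EPSP1) for the first ten minutes after break-in and for the plateau. Growth with fewer failures and a lower ratio suggests rising release.
4. Establish the source in additional recordings. After at least 45 minutes, replace either the pyramidal cell or the interneuron, and see which replacement restarts growth. Evidence for the presynaptic source is limited, and related synapses cannot settle it, since the layer 2/3 equivalent stays stable.
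5. Check whether any trimming effect holds in both windows, treating early values as probably closer to intact transmission.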